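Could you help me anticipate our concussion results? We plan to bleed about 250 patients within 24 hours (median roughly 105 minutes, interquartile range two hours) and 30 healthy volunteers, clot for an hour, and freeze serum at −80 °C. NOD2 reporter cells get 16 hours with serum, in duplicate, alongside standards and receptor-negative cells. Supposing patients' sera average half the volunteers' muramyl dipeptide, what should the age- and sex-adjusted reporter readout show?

I first ask what else separates these sera. Injury can raise cytokines that activate the reporter's NF-κB pathway without NOD2, which could mask a fall in ligand. But concentrations after concussion should be low, especially once diluted in medium, and the receptor-negative cells would reveal that contribution, along with any serum enzyme background.

Only the patients have a delay since injury, so I also wonder about timing. The middle half are sampled within a two-hour span, however, and the supposed halving already describes the sera as collected. Timing could add scatter or miss the deepest dip, but it would not erase that difference.

Then I consider calibration. Serum may alter ligand uptake relative to standards in medium, and NOD2 also senses related peptidoglycan fragments. These could change the size of the gap, but reversing it would take a substantial opposing difference in patients, which I have no reason to expect.

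I therefore expect lower NOD2-dependent activation in patients after age and sex adjustment, provided volunteer sera read above the assay's floor. The raw signal will probably fall by less than half, because background and a saturating response compress the difference. I would report background-corrected activity as muramyl dipeptide equivalents from the standard curve.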